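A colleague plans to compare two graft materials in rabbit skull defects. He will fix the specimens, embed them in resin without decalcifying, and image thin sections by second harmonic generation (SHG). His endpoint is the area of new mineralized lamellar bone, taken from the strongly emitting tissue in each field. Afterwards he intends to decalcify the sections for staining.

Most people would start by thresholding the bright tissue, as he proposes. In healing sheep lamellar bone, however, unmineralized deep osteoid emits SHG and can outshine mature bone despite its sparse fibrils. The same is worth anticipating and checking in rabbits, where a graft that leaves more osteoid could wrongly appear to produce more mineralized bone.

He should obtain calcium maps of a few imaged sections from each group and align them on internal features. Neighboring sections differ too much in structure to substitute. The main question is whether SHG continues beyond the calcium edge. He should also calculate the osteoid-to-bone intensity ratio after subtracting background, choosing unsaturated areas with similarly oriented lamellae and skipping the zone where calcium is still rising. A value over one would show brighter osteoid in his rabbits.

If the signal does cross the edge, his first choice should be to try measuring area from registered calcium maps. I would approve this pilot now and postpone all decalcification until the necessary maps are collected.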